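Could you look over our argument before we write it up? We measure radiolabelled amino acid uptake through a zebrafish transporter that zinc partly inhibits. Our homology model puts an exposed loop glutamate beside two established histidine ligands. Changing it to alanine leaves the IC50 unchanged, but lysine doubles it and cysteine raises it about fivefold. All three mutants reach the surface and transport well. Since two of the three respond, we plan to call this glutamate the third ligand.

I would hold back that assignment. Alanine removes the carboxylate and zinc still works, so the modelled loop may be wrong. Your other mutants cannot overrule this, because lysine can act electrostatically from a distance and cysteine can create a contact that glutamate never made.

1. Inspect models of other conformations and list alternative water-accessible ligands near the histidines. Mutate each to alanine, checking surface expression and uptake.
2. Titrate zinc from submicromolar to millimolar levels beside wild type and a mutant lacking an essential histidine, which reveals background inhibition.
3. Compare one-component and two-component fits. Report the high-affinity IC50 and the fraction inhibited through that site, since they can change separately.
4. Seek a zinc-bound structure and measure each candidate's distance to the metal.

For now, write that the glutamate side chain is unnecessary for inhibition and its contact is doubtful. It remains possible, since some sites tolerate losing a ligand. Experience differs between labs, so use those distances and new mutants to check this reading in your transporter.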